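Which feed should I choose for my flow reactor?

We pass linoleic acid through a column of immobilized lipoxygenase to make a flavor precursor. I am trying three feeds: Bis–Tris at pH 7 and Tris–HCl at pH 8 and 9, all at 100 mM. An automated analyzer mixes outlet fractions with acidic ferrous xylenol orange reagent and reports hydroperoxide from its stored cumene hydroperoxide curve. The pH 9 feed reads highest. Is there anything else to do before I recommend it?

Best answer: Choosing pH 9 now could mean picking the feed that develops the most color while making less product. Tris at pH 9 can give over one and a half times the signal of your other buffers at an equal hydroperoxide concentration. Excess acid in the reagent does not remove this difference, and a stored curve carries it into every fraction.

1. Give each feed its own calibration. Make standards and a blank from that feed's buffer batch, at its working pH and concentration. This is the step that could change your choice. Keep phosphate out of feeds and rinses, since it binds iron.
2. Use linoleic hydroperoxide as the standard if possible. Cumene calibration underestimates it by roughly a fifth. To save material, run both standards together under your conditions, then multiply routine cumene equivalents by (cumene slope / product slope).
3. Load freshly made reagent containing 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water.
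4. Collect new fractions, plus feed that has bypassed the enzyme as a control. Program 30 µL of fraction, control or standard with 150 µL of reagent, a 15-minute wait at room temperature, and a reading at 570 nm.
5. Fit the three linear regions individually. Expect linearity up to around 100 µM cumene hydroperoxide, and dilute stronger fractions and their controls in their own buffer. Reagent with 110 mM acid suits weak fractions, but is linear only to about 20–35 µM and still needs separate calibrations.
6. Calculate (fraction absorbance − control absorbance) / that feed's slope. Multiply by any dilution factor and the flow rate, then rank the outputs.

The buffer effect is poorly understood and has been characterized only with cumene hydroperoxide, so put a known concentration of your product through the analyzer in each buffer. Where the buffer is transparent, absorbance at 234 nm (ε = 25,000 M⁻¹ cm⁻¹) offers another check, though the two methods are only known to agree at pH 6.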